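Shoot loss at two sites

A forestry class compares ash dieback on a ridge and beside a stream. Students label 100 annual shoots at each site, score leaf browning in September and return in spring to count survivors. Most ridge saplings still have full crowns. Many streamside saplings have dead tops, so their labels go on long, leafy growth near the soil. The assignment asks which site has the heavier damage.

Simple site averages could favour the stream, where the trees are sickest. Strong collar sprouts can remain almost unblemished and survive to spring while the crown above them dies, even though extra leaves offer the fungus more entry points. Sort the records into shoots with up to 20 leaves and those with more. Compare sites using the first group, and describe the second separately. If few ordinary streamside shoots remain, label more next season. This dividing line is provisional, so examine browning and survival against leaf number at each site.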